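An empty site on an electron microscopy map of influenza antibodies is easily read as a site that vaccination failed to boost. Yet recalled antibodies may prefer an older strain, and their fragments possibly slip off the vaccine antigen during purification. Mapping against the older antigen can reveal them.

Similarly, the protein RPS10 can be absent from small ribosomal subunits separated after EDTA treatment. It belongs there, but withdrawing magnesium slackens the RNA that holds it. Both methods report only those associations that outlast the preparation.

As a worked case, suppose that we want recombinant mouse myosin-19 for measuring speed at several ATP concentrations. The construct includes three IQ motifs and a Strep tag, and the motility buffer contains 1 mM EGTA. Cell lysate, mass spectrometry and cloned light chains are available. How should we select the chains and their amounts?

Identifying partners by capture makes detection depend on staying bound, so rapidly exchanging ones are underrepresented. The IQ region stands in for the antigen or subunit, and calmodulin is probably the departing component. If the mouse protein behaves like the human one, relying on one pulldown could give an underoccupied motor and low speeds.

In EGTA, washed human myosin-19 reveals its tight regulatory chain but can show no calmodulin, the apparent occupant of two sites during movement. As with the antibodies, a second binding condition helps, and here that happens to be 1 mM calcium. Run both pulldowns, coexpress both chains, and titrate them alone and together in EGTA, with calmodulin spanning 0–10 µM. If the titrations confirm that calmodulin gives full speed, use it at saturation for the ATP series, and omit free regulatory chain, which can slow gliding.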